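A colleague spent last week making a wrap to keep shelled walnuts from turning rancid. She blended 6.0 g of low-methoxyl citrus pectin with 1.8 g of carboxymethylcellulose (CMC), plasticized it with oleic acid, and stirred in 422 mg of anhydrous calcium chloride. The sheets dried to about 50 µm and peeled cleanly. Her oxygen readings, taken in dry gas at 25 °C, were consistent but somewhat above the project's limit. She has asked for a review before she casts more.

The change most worth making is to supply the same moles of calcium as propionate. Calcium bridges pectin through ionized carboxyl groups, whose fraction is roughly 1/(1 + 10^(pKa − pH)). Calcium chloride pulls this blend down to about pH 3.5, pectin's pKa, leaving only half ionized. Weakly basic propionate raises it to about 4.8, where some 95% are ionized. That is probably why its films pass less oxygen at comparable strength. Simply adding more chloride would leave the mixture acidic and could crack the sheets.

She should make the next batch as follows.

1. Keep the calcium at 3.8 mmol by weighing 708 mg of anhydrous calcium propionate, which also inhibits mold. The alternative is 669 mg of calcium acetate monohydrate.
2. Dissolve the pectin in 100 mL of water at 80 °C and add the usual oleic acid.
3. Dissolve the CMC in 50 mL at 70 °C, and combine the solutions at 75 °C.
4. Dissolve the salt in another 50 mL and add it slowly, stirring hard. Keep stirring at 75 °C for 30 minutes.
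5. Cool to room temperature and confirm a pH of about 4.4–5.0.
6. Cast the solution, which may be up to twice as viscous as before. If it pours badly, use a blade gap of about 1.2 mm. Dry for 18 hours at 40 °C.
7. Measure replicate sheets alongside fresh ones from her chloride recipe. Multiply each permeance by its sheet's thickness so that a thicker sheet is not mistaken for a better material.

She should expect less than a sixfold improvement, and the wrap will still block water vapor poorly. The supporting evidence comes from dry conditions, and results differ between laboratories, so she should run step 7 at the walnuts' storage humidity before adopting the change.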